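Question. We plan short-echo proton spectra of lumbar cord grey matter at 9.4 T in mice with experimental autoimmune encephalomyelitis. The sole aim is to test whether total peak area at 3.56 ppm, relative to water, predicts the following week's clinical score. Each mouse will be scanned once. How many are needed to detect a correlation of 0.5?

Model answer. The measurement is one peak, and anything sharing a position gets counted as the expected substance. On brain blots, full-length amyloid precursor protein can likewise inflate a band credited to the secreted form. Here, glycine appears to dominate a peak conventionally called myo-inositol, so a rise would not demonstrate gliosis.

That error requires a claim about identity, however, and this study makes none. The total area predicts the score equally well or badly whichever molecules supply it. Use the ordinary power calculation: at 80% power and a two-sided 5% significance level, about 30 mice with usable spectra are needed. Integrate the peak as planned.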